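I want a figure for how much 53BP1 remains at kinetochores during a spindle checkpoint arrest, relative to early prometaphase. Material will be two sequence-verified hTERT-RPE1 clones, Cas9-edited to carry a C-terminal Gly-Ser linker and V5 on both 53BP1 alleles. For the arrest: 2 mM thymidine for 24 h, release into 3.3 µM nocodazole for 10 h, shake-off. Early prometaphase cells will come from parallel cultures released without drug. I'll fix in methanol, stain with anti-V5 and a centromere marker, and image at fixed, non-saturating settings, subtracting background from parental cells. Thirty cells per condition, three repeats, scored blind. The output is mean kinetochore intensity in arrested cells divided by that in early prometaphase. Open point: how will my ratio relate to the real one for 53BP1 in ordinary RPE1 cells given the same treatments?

Let's ask what could affect the top and bottom of our ratio differently, because any constant staining efficiency cancels.

We start with the tag. Could V5 change how 53BP1 binds or leaves kinetochores? It sits beyond the C-terminal BRCT repeats, whereas kinetochore targeting depends on an internal region hundreds of residues away. It is also only 14 residues on a flexible linker, with expression from the native loci and no untagged protein to compete against. To shift our ratio, it would have to alter retention during arrest relative to initial loading. We have little reason to expect that.

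Next we consider the treatments. Thymidine can cause replication stress, nocodazole remodels the outer kinetochore, and our cells spend much of the ten hours reaching mitosis, so most will have been arrested for a few hours at most. These things can affect the amount remaining, but ordinary RPE1 cells given the same treatments experience them too. They are part of the quantity we want.

Then we look at background. Parental cells account for autofluorescence and nonspecific staining, but not diffuse tagged protein overlying a kinetochore. As a rough illustration, if that contributes 5% of the early prometaphase signal in both conditions, a true ratio of 0.20 reads as 0.24. Early kinetochore foci are bright, and methanol tends to lose some soluble protein, so we expect a modest offset that matters mainly if the residual signal is near zero. We can remove it using a local background region in the same images, with the centromere marker locating even the dim kinetochores.

We should therefore expect our ratio to approximate the real one in ordinary RPE1 cells, with no correction for the tag. Both will probably be well below one, because 53BP1 leaves kinetochores as mitosis continues, even while the checkpoint remains active.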